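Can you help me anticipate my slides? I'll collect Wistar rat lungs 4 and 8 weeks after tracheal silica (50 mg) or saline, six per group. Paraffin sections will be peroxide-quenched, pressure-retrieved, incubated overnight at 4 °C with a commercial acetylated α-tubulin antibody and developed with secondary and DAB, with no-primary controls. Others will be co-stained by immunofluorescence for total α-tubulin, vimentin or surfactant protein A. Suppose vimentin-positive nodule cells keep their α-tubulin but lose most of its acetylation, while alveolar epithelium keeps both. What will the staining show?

The telling detail is that epithelium and nodules share a section, giving you a built-in positive control. Could the antibody itself create the contrast? Poor recognition would weaken both compartments, while binding to unmodified tubulin would stain both. Standard antibodies to acetylated lysine 40 are well characterised, so neither is likely.

Expect pale, largely DAB-negative nodules surrounded by brown alveolar epithelium, with intensely stained airway cilia. By fluorescence, vimentin-positive nodule cells will retain total α-tubulin but show little acetylated signal, while surfactant protein A-positive type II cells will show both. Saline lungs should stain without nodular gaps, and no-primary controls should be blank. The pale areas will probably be larger at 8 weeks.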